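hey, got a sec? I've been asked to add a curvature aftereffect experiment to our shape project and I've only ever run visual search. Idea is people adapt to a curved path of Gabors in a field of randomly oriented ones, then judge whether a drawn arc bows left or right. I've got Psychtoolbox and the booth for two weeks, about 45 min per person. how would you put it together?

I'd measure which arc looks straight after adapting to left-bowing versus right-bowing paths. Half the difference is your aftereffect, and a straight line should seem to bow away from the adaptor. Include a drawn-arc adaptor as a positive control, so a null with Gabors means something.

These are reasonable starting settings:

- Make a 10 degree field of roughly 200 Gabors, at 4 cycles/degree with a sigma of 0.12 degrees. CreateProceduralGabor and Screen('DrawTextures') handle this easily. Linearize the monitor and use a chin rest.
- Align nine elements along a vertical arc about 6 degrees long, bowing by 0.8 degrees. Match path and background spacing so density doesn't reveal it.
- Redraw the background and randomize phases every 500 ms, jittering the path by about half a degree to reduce local adaptation.
- Adapt for 60 seconds, then give each trial a 4 second top-up, a 250 ms blank and a 150 ms test arc in the same region, with fixation held throughout.
- Control the test's bow with two interleaved one-up, one-down staircases of 25 trials each, starting at 0.3 degrees either way. Fit a cumulative Gaussian to get the straight point.

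Four blocks (two adaptor types, two directions) take about 25 minutes, leaving time for practice, an unadapted baseline and three minute breaks. Counterbalance the order, and save the curvature actually drawn on every trial.

Spend the first two or three days piloting, then aim for 12 to 16 people. Check that everyone can report the path's direction, since newcomers can miss it entirely. If they struggle, tighten the spacing or reduce the curvature. Also pilot the test arc both on plain gray and on a fresh Gabor field with no path, each with its own baseline. Changing the background between adaptor and test can weaken tilt aftereffects, though it's uncertain whether curvature behaves the same way.

The main catch is that local tilt aftereffects along the path can mimic curvature adaptation. If you need to claim a shape mechanism, add a second session with the test displaced a couple of degrees. A surviving effect is much harder to explain locally.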